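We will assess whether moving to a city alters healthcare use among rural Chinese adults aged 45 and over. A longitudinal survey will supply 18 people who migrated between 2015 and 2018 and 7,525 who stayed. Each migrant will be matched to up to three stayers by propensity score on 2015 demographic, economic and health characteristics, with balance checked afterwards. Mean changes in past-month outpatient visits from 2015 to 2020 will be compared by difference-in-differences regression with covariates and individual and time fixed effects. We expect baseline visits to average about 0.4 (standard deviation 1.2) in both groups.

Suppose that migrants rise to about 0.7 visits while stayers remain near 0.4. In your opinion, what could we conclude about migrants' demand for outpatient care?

It helps to turn that rise back into visits. Eighteen migrants averaging 0.4 make about seven visits in a month, and at 0.7 they make about thirteen. The whole effect is five or six extra visits, which one person having a bad month could supply. With a standard deviation three times the mean, most people will report none and a few will report several, so that is quite plausible.

Now set the signal beside the noise. If a person's visits correlate at roughly 0.25 across five years, individual changes have a standard deviation of about 1.5. With 18 migrants and at most 54 controls, the standard error of the difference in changes is about 1.5 × √(1/18 + 1/54), or 0.4. Your estimate of 0.3 would have a 95% interval of roughly −0.5 to 1.1, and you would detect a true effect of that size only about one time in ten. To reach significance, the correlation would need to be near 0.9, which is unrealistic for past-month visits.

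The large pool of stayers cannot rescue this, because using all of them only lowers the standard error to about 0.35. Matching and fixed effects address confounding, but they leave the month-to-month randomness in those 18 people. Visits also reflect access and insurance as well as demand, though that matters less here than the imprecision.

You could conclude only that visits rose in this small sample, with the data compatible with a decrease, no change or a large increase. It would not establish that migration raises demand, nor would a nonsignificant result show that it has no effect. Report it as exploratory, with the interval and a check dropping each migrant in turn. For 80% power to detect 0.3 visits you would need roughly 250 migrants at 1:3 matching, so consider pooling waves or surveys.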